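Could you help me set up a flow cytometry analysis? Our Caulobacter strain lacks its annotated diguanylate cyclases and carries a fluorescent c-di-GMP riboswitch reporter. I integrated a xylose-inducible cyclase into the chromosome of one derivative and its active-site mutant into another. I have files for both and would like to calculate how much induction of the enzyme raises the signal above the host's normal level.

Subtracting the mutant's fluorescence could exaggerate the increase. Inactive cyclases can suppress a near-wild-type pool until it is undetectable, and your host may still have one: even pseudogenes can supply c-di-GMP when their catalytic domains survive past a premature stop.

Integrate the empty vector at the same locus and rerun all three with matching xylose, selection, growth phase and cytometer settings. Report the active strain's median minus the empty-vector median. Suppression has not been seen consistently across labs, so check whether your mutant actually falls below that new control.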